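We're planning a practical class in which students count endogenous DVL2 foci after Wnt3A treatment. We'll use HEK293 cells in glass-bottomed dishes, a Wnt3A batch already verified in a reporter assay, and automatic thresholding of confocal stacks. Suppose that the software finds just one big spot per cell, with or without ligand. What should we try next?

Dead ligand is the usual suspect, but your reporter assay covers that. Think instead about letting the brightest object set the threshold in a virally transformed line. The transforming proteins are still being made, and if one concentrates your target, that deposit can push everything else below the cutoff.

In HEK293, adenoviral E1B-55k can draw DVL2, AXIN1, APC and tankyrase, even at native levels, into typically one 1–4 µm perinuclear aggregate. Your students might count that, overlook faint foci and decide that Wnt does nothing. Some labs see mostly diffuse signal, though, and location doesn't prove an artifact, so test your own cells.

Your next step is an E1B-55k co-stain. Outline it in three dimensions, fill its hollow center, and tally DVL2 objects overlapping that mask separately. Exclude them, reset the threshold, and treat the remaining foci as candidates. Before the class, see whether two separate E1B-55k siRNAs disperse the big spot relative to a control, verifying depletion by blot at about 72 hours. Confirm the Wnt response in a line without E1B-55k, and consider teaching with that line.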